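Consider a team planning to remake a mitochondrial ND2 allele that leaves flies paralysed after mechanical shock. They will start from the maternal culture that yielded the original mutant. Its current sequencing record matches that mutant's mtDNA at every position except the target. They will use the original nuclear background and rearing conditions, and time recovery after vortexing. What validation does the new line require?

Begin with what produces a recovery time. It reflects the target allele, the rest of the mtDNA, the nuclear genome and the conditions. A published phenotype is thus a property of that whole combination.

Remaking an allele sets only the first of these. The second is inherited from the maternal donor, so the new mitochondrial genome equals the donor's genome plus the target change. Subtract the original mutant's genome, and what remains is every difference between the two donors.

That remainder can decide a phenotype even when both donors are healthy. CoI T300I, for instance, is lethal at 29 °C with CoIII leucine 109 and harmless with proline. Sequencing the target alone cannot reveal such a difference, which is why a change of maternal line calls for comparing whole coding regions.

Here the remainder is zero. The culture is the same, and its record establishes the match, so any mitochondrial partner the allele might need is already present. The other two terms are also unchanged. The team should keep this donor, transmit its mtDNA through females, confirm the target and a single mtDNA type, and run the vortex assay with the usual controls.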